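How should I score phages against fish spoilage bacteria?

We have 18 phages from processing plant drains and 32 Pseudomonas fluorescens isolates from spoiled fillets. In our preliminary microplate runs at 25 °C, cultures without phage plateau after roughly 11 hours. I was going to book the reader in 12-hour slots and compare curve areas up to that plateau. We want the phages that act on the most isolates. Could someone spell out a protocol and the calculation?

Record a full 24 hours and integrate every curve from infection to hour 24. Stopping at the plateau rewards quick killing. Some phages let a culture grow normally and lyse it only after the control has levelled off, so your plan could give a broadly active phage a row of negatives.

1. Put 200 µL of exponential culture at OD600 0.1 in each well and add about 0.1 phage per cell. Include replicate uninfected wells for each isolate, and read at 15-minute intervals.
2. Calculate R = AUC(infected)/AUC(uninfected, same isolate), where AUC is the area under the curve over 0–24 hours.
3. Mark an isolate susceptible if R is under 0.8, after checking that this working threshold lies outside the variation among controls.
4. Record speed separately, as the time when the running area ratio first goes under 0.8.
5. Count susceptible isolates and pick phages that fill each other's gaps, slow ones included. Sequence them early to remove temperate phages.
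6. Rescore at the plateau and look at any pair whose call changes. A late drop indicates delayed lysis, whereas an early dip and recovery indicates regrowth. A long delay before regrowth generally still registers as a hit.
7. Confirm by plating dilutions, ideally of purified phage, because crude lysates may carry other antibacterials. Try 0.3% top agar before rejecting a hit, as jumbo phage plaques can be invisible in 0.5%. Liquid screens can also miss siphoviruses and phages with turbid plaques.

The evidence for late lysis is narrow and comes from related Pseudomonas aeruginosa jumbo phages, so let step 6 tell you whether yours do it. If infected wells are still dropping against controls at the end, try a longer run. Slower growth at colder temperatures may also call for one.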